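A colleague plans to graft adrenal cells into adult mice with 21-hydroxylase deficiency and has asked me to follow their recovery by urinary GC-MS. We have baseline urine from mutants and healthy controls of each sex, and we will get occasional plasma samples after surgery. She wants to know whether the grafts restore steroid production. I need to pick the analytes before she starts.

Watching tetrahydrocorticosterone return could work only in females, as healthy males have no detectable signal to regain. Across both sexes, I will follow excess precursor through tetrahydroprogesterone carrying three more hydroxyls, tentatively 6, 11 and 16. Mice hydroxylate too extensively for human analogy to predict this compound. First I will locate it in baseline full scans, comparing genotypes within sex. Its methyloxime-trimethylsilyl derivative should have mass 683, and I must exclude isomeric tetrahydrocortisol by spectrum and retention index. Its response to treatment is unproven, so I will check any decline against plasma progesterone.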